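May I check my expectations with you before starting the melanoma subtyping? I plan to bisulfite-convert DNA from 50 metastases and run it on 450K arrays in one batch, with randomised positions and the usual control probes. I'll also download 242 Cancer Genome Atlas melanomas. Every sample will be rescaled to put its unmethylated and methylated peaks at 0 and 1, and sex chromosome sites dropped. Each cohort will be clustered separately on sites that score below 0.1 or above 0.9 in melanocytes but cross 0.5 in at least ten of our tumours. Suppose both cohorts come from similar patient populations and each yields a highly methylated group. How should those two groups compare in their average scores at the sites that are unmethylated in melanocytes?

Each 450K score is a ratio of methylated to total signal, so overall brightness largely cancels, and aligning the peaks removes much of the remaining difference in scale between laboratories. Could processing still manufacture a highly methylated group? It would have to push many sites from below 0.1 to above 0.5, whereas residual batch shifts are typically a few hundredths, roughly speaking. Your samples share one randomised batch, and clustering separately keeps the difference between laboratories from defining a cluster. So I'd expect the two groups to have similar average scores at those sites, both well above melanocytes and the less methylated tumours in their own cohorts.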